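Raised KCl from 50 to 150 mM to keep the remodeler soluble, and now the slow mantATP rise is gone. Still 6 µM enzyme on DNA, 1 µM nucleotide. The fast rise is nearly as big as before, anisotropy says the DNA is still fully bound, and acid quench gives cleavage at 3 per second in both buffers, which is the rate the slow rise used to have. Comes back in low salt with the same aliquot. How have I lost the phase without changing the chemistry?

My best bet is that two signals now cancel. In low salt, cleavage or a conformational change limiting it gives the slow rise, and the mantADP stays bound and bright. If salt weakens mantADP binding, some product now dissociates and dims at the same observed rate, offsetting the gain from what remains. Your controls show that mantATP binding, DNA binding and cleavage survive, but none tests product affinity.

The quickest check is to vary enzyme at 150 mM KCl, say 2, 6 and 15 µM if solubility allows, with 0.3 µM mantATP and the same DNA to enzyme ratio. Cancellation predicts a slow fall at low enzyme and a returning rise at high enzyme, both near 3 per second while substrate binding is saturated. Then titrate mantADP with the enzyme-DNA complex in both buffers, using matched blanks for scatter.

Weaker binding with the same saturated brightness would support cancellation, and you can fit the series with reversible product release. To recover the rise, keep enzyme well above the mantADP Kd. If solubility prevents that, try another analog, such as deac-aminoATP, checking that its diphosphate binds your enzyme more tightly and remeasuring the rates.

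If the phase stays absent throughout and the saturated brightness drops, salt has more likely changed the conformation around the fluorophore, leaving substrate and product complexes equally bright.

In either case, you can try 100 mM KCl or 150 mM potassium glutamate, which often preserves interactions better than chloride. You can also keep the present buffer and take binding from fluorescence and cleavage from the quench.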